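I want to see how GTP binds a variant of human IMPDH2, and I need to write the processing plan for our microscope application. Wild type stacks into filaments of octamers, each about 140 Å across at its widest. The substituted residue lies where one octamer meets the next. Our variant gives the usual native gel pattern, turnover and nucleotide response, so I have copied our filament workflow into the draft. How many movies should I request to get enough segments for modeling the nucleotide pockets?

Base the request on particles counted in a screening session, because there may be hardly any segments. You changed a stacking contact, and your assays cannot vouch for it. Octamers catalyze and bind nucleotides on their own, and gel bands do not show that long filaments exist on a grid. A tracer could skip most of the pockets you want to model.

Write the application around free octamers. Blob-pick near 140 Å, extract in boxes of 210–280 Å, add a larger pick for octamer pairs, and impose no helical symmetry. Beforehand, melt both proteins and calculate ΔTm = Tm(variant) − Tm(wild type). A negative value strengthens the warning, although a destabilized domain could also explain it.

Confirm solubility with GTP, then screen with and without it, freezing wild type at matching concentration in the same buffer. Add tracing wherever micrographs show filaments. Some interface variants keep them, and the imaging evidence is too thin to predict yours.

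Finally, divide your target particle count by the usable particles per GTP screening movie. Request that many movies.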